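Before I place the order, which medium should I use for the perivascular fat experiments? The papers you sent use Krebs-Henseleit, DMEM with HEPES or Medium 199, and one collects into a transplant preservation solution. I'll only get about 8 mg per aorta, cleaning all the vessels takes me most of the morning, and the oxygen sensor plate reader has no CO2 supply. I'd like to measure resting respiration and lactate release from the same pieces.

Order DMEM without bicarbonate, phenol red or pyruvate, and make it up to 5.5 mM glucose, 2 mM glutamine and 20 to 25 mM HEPES, pH 7.4 at 37°C. It holds its pH without CO2 and suits lactate assays. Check the formulation, because most "DMEM with HEPES" still contains bicarbonate.

1. Collect and clean in this medium at 37°C, and skip the preservation solution. Hours on ice can depress mouse brown fat's resting metabolism even after rewarming. Perivascular fat may differ, so first compare resting respiration in fresh, warm-held and chilled pieces.
2. Give all pieces 30 minutes at 37°C after cleaning, then rinse away accumulated lactate.
3. Measure respiration in fresh medium, using the smallest volume your sealed wells allow and starting with 2 to 4 mg.
4. Freeze the medium immediately afterwards, alongside tissue-free blanks, for a fluorescent or luminescent lactate assay.

Leave out serum, which brings its own lactate and lactate dehydrogenase.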